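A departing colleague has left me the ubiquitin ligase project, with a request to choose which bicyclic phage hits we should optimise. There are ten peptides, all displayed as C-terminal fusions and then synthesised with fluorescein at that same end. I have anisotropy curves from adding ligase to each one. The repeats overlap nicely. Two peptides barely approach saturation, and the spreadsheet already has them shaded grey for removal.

I should keep both grey rows until I have measured those peptides without dye. My instinct says that an end which carried a whole phage can manage fluorescein, but the attachments are chemically different, and a dye there can disguise nanomolar binding as micromolar. Repeating the titration would only reproduce that error. I cannot tell whether it has happened here, so I will order unlabelled and N-terminally labelled versions, compare the label positions, and rank all ten unlabelled by surface plasmon resonance. Anything that remains weak without its dye can go.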